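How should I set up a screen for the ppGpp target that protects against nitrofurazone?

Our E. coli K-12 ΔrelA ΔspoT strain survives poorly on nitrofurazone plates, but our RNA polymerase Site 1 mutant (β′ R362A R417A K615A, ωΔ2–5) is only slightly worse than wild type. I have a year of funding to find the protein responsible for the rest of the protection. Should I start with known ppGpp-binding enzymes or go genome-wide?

Your mutant still has I619, D622 and Q623, the residues that hold guanine. That allele was designed from low-resolution structures and mainly removes phosphate contacts, so its mild phenotype can greatly understate Site 1. Residual binding is the plausible, though unproven, reason. Most of the protection you plan to hunt for may come from Site 1 itself.

Before screening, build β′ K615A I619A D622A Q623A with ω intact, and expect nearly ppGpp-null sensitivity. Verify loss of binding by titrating purified elongation complexes against 0.1 µM radiolabeled ppGpp and spotting onto nitrocellulose. Fit fraction bound = Bmax × C/(Kd + C), where C is complex concentration. Wild type should give roughly 17 µM, an approximate value because complexes can precipitate above 12.5 µM. The new mutant should bind too weakly to fit.

Then repeat your plates across doses, adding the new allele in the ppGpp-null background. Where survival is measurable, that combination should be no more sensitive than the null. Screen only if a worthwhile gap remains between the verified mutant and the null.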